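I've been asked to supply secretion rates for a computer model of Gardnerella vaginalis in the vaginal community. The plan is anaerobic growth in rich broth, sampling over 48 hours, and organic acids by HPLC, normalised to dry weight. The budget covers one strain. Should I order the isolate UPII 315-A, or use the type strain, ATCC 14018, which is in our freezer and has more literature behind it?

Whichever I pick, its peculiarities become the whole species in the model. And my reasons for liking the freezer stock have nothing to do with the function I'm measuring. Familiar strains bring along losses and leftovers that nobody selected them for. Laboratory E. coli looks like a blank host for attaching foreign sugar chains to proteins, yet remnants of its own surface-sugar pathway can leave most of the protein unmodified.

Leftovers interfere in that case. In mine, a loss would enter the model as a zero, and every simulated neighbour would be denied that product.

That only tells me to look up the strains, but what's known about them decides it. ATCC 14018 has a premature stop in the gene for pyruvate formate-lyase, which is probably why it releases no detectable formate. UPII 315-A does release it, like other Gardnerella, and an Eggerthella-like vaginal bacterium consumes it. I'd be erasing a possible feeding link.

So I'll order UPII 315-A. First I'll check its genes for formate, lactate and acetate production for stops, frameshifts and truncations, since a broken gene can still give a homology hit. Then I'll confirm the products in three 48-hour cultures, subtracting uninoculated broth, before starting the time course.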